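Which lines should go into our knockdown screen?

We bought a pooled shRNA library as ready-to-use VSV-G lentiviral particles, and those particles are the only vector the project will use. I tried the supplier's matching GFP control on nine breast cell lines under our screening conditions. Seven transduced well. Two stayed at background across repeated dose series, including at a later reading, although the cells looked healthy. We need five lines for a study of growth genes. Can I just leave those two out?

Yes, leave them out. Excluding lines on a VSV-G result causes trouble when you are surveying entry through other glycoproteins, since a line blocked only at VSV-G entry could be a real positive for another envelope. Your library itself uses VSV-G, so the pilot tested exactly the delivery route you need. Wherever the failure lies, those two are poor choices for these particles.

Choose five of the seven, titrate the library on each, and go ahead. Record the other two as not detectably transduced with this vector.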